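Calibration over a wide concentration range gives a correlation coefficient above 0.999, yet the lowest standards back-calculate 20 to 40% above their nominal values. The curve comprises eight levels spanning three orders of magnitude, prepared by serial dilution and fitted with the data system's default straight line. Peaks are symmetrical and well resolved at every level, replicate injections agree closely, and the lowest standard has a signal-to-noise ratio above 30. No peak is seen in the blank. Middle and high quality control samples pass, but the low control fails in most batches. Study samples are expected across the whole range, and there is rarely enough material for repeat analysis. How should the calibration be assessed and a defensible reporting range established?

The likeliest cause is an unweighted fit. Absolute scatter usually grows with concentration, so the highest standards control the line, and a small intercept error becomes a large percentage error at the bottom. A correlation coefficient above 0.999 does not exclude this.

1. Refit several existing batches using no weighting, 1/x and 1/x², without forcing the origin. Plot percentage back-calculation error against log concentration, and choose the simplest model giving small, patternless errors and passing controls. Over this range, 1/x² often wins.

2. If a curved pattern remains, plot response divided by concentration. A fall at the top suggests detector saturation, so inject less or lower the upper limit. A weighted quadratic is reasonable for mild, reproducible curvature.

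3. If the low standards remain high, compare them with standards prepared independently, since serial dilution propagates errors. Use matching matrix, and prepare controls from a separate weighing.

4. Fix the model in the procedure, then validate it in at least three runs over two or more days. Include five separately prepared replicates at the proposed lower limit, about three times that limit, mid-range and at least 75% of the upper limit.

5. Set acceptance criteria beforehand. For bioanalysis, ICH M10 requires mean accuracy within ±15% and a CV no greater than 15%, both relaxed to 20% at the lower limit. At least 75% of standards, covering six or more levels, must meet the same accuracy limits.

The reporting range is the interval that meets these criteria, which signal-to-noise alone cannot establish. If no single model works, validate two overlapping ranges with enough standards in each and a predefined crossover, allowing one injection to serve either curve. Otherwise, raise the lower limit and report anything beneath it as below quantification.

Because material is scarce, confirm that the curve and low control pass before committing samples, and validate dilution and extract stability so that leftovers remain usable. Earlier batches may be recoverable by documented, uniform reprocessing with the validated model.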